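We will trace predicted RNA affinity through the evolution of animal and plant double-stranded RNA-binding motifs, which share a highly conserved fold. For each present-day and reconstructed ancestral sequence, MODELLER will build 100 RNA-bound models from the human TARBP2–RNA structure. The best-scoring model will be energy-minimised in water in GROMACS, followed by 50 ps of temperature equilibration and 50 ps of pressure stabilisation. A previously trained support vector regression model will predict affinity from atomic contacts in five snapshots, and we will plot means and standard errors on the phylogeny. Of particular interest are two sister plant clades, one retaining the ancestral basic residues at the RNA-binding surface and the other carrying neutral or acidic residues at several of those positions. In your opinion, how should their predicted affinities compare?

Contact-based affinity predictors are generally trained on experimental structures of complexes. They rely on accurate interface geometry and on the partners really binding in the pose supplied. Homology models meet these conditions when fold and binding mode are conserved, which is reasonable for these compact motifs, since they recognise the A-form RNA backbone in a stereotyped way.

One risk is that every sequence inherits the bound TARBP2 pose, and 100 ps of equilibration is too short for a poor binder to dissociate. This could flatter the substituted clade. However, replacing lysine or arginine removes phosphate contacts even in a fixed pose, so the gap should narrow without vanishing.

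Another risk is noise from side-chain placement, which five closely related snapshots will understate. That could obscure a single conservative change, but is less likely to hide several charge losses shared across a clade, particularly as sister clades should carry similar template bias.

The clade retaining the basic residues should therefore have the higher predicted affinity, near the ancestral value, with a drop along the branch leading to the neutral or acidic clade. The direction is more trustworthy than the magnitude, and a modest predicted affinity could conceal a real loss of binding.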